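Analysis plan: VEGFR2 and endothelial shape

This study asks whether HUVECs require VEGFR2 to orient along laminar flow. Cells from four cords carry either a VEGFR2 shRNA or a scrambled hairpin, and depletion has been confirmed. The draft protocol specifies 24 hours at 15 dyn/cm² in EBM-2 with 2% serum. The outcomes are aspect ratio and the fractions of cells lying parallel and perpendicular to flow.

We will add an M199 arm, matched for serum, shear and donor, and change media four hours before flow. EBM-2 alone would mislead us, because VEGFR2 depletion spares alignment and elongation there while impairing both in M199. Tie-2 knockdown, effective in either, will be the positive control.

Using channel summaries and blocking by donor, we will test the interaction: (knockdown − control in M199) − (knockdown − control in EBM-2). Because prior evidence is limited, we will estimate its size ourselves. Every conclusion about VEGFR2 will specify the medium.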